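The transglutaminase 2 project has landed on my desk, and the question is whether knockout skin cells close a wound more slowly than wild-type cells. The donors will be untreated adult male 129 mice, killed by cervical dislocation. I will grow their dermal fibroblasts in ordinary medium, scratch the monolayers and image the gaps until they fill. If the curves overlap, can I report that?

Overlap would worry me in mice given bupivacaine at the wound site. That drug slows early closure and can conceal this knockout's delay, although results vary among labs and its users should check it against saline.

My donors receive no drugs, and the scratches are made in plain culture medium. However bupivacaine acts, it cannot affect cells that never meet it. I will run the standard scratch assay, divide each gap by its starting area and compare genotypes. If the curves coincide, I will report no detectable difference in fibroblast scratch closure.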